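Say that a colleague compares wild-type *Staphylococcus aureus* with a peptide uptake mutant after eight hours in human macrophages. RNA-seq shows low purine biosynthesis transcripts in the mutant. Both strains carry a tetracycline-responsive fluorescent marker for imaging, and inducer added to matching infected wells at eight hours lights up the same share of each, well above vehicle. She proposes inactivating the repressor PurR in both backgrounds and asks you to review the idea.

Her proposal is sound. Low regulon expression misleads when an uptake mutant has become broadly unable to turn genes on in the host. Here the mutant turns on an unrelated marker as well as wild type does, in the same cells and at the hour of RNA collection, so looking for a specific regulator is justified. She should make the *purR* strains and measure a target transcript in culture and in macrophages to see whether removing the repressor restores expression in both places.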